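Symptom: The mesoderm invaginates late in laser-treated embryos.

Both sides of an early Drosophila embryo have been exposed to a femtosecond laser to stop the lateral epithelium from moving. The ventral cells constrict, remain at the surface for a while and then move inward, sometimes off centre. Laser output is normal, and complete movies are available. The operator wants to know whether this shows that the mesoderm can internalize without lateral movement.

Likely cause: The focus was slightly too deep, and at least one side detached. Cauterization 2–5 μm inside the tissue restrains it only temporarily. Invagination after detachment does not show that lateral movement is unnecessary.

Diagnosis: Generate kymographs across the left and right rows for the entire movie. Look for a stationary trace that turns ventrally. One freed side can be enough. Stillness at the start proves little, because lateral cells normally move later.

Remedy: In fresh embryos, move the focus to where the epithelium touches the vitelline membrane. Anchors made there hold through invagination. Follow this curved interface along the whole anterior–posterior row. Only then review the starting settings, which are 1,030 nm, 50 MHz, 40 ms exposures and about 200 mW at the filled back aperture of a 1.1 NA water objective. Other optics require recalibration.

Existing data: Count each row as immobile only before its release.

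Caution: This guidance reflects practice and cannot predict release times. Properly attached tissue can also tear away, so keep inspecting every specimen.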